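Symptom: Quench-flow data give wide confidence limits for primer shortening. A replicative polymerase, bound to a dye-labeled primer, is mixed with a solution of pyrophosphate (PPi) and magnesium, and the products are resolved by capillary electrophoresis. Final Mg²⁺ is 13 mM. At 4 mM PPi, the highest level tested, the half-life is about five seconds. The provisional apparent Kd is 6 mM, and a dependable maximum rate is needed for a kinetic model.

The natural first move is to add more PPi to the existing magnesium solution. Above roughly 5 mM, however, Mg-PPi precipitates while the syringe waits. A fresh mixture lasts around 30 seconds, which is long enough for this reaction.

1. Move PPi to the enzyme–DNA side and omit Mg²⁺ there, after verifying that PPi binding requires metal.
2. Deliver Mg²⁺ from the opposite side with about 20 µM of the dNTP being released, which prevents further shortening. Because this dNTP can refill the shortened primer, switch to a radiolabeled terminal nucleotide and measure its release.
3. Titrate to 12 mM final PPi, twice the provisional Kd.
4. Measure when your buffer turns turbid, since the delay is approximate, and collect several half-lives before then.
5. Fit single exponentials, followed by k = kmax[PPi]/(Kd,app + [PPi]).

Do not rescale by calculated catalytic metal occupancy when a slower step, such as product release, sets the pace. The hyperbola can then hold even as PPi approaches total Mg²⁺. Support for this is narrow, so inspect your traces. Stalled late points suggest precipitation, while slower early rates call for a repeat with extra magnesium.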